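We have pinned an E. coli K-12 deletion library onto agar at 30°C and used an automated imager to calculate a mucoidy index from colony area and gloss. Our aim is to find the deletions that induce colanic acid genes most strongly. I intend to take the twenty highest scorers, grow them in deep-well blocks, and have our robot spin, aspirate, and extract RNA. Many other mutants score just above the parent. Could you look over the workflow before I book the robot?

Change both the shortlist and the aspiration step, since each could remove your strongest hits. A camera shares the eye's weakness: abundant slime can mostly indicate shedding, while a highly induced mutant with surface-bound capsule may barely register. That mutant may also sediment poorly and end up in the robot's waste.

1. **Widen the selection.** Include candidates across the index range, especially those just above the parent. Treat untested mutants as unranked.

2. **Match the cultures to the screen.** Use its medium and temperature, and collect both growing and stationary cells.

3. **Test sedimentation first.** Give 1 ml samples 10 minutes at 3,300 × g, then express mid-depth turbidity as a fraction of the original. For cloudy samples, exclude viscosity by confirming that diluted cells still resist and added wild-type cells pellet. If cells remain suspended, switch the run to whole-culture lysis.

4. **Order hits by transcripts.** Quantify *wza* by RT-qPCR, with *rprA* as supporting evidence of Rcs activity. Correct for 16S rRNA, then divide by the parental value.

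5. **Quantify all the polymer.** Take whole culture through a 15-minute boil, clarification, nucleic acid and protein digestion, and dialysis. Determine fucose from a standard curve near 400 nm after reaction with sulfuric acid and cysteine.

6. **Find the released share.** Spin unboiled material from the same culture at 15,000 × g for 30 minutes and assay just the clear top zone in the same way. Divide its fucose by the total, and count the remainder as cell-associated. Avoid filter plates, which can hold back released polymer.

7. **Establish the cause.** Removing *wcaJ* or *rcsB* from leading hits should abolish mucoidy and restore sedimentation.

This behavior is known from only a few colanic acid producers, so its frequency in your library is uncertain, and faint colonies need not be highly induced. Plot *wza* levels against the index to see how well imaging performed.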